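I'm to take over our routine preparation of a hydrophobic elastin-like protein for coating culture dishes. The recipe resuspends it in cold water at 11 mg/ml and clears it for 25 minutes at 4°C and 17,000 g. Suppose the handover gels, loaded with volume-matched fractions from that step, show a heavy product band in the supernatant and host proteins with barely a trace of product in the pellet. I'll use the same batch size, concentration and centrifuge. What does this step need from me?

Most people would simply follow the recipe, and here I can too. I would worry if product were settling with the debris, as happens with a hydrophobic elastin-like protein that starts aggregating near 4°C in water. That loss grows with spin time, and it would call for starting at 2 minutes in a pre-chilled rotor and saving the pellet. But these gels show negligible product in the pellet after the full run, under my exact conditions. A shorter spin has almost nothing to rescue, so I'll keep the 25 minutes.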